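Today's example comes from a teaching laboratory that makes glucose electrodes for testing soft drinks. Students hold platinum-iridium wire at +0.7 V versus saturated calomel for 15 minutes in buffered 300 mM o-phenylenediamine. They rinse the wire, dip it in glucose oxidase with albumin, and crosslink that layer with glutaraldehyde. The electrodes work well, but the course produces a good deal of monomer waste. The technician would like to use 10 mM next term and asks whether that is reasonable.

Most people would simply try the dilute bath, confirm that the film still keeps ascorbate out, and calibrate as usual. Here that is the right plan.

Recall when dilution does cause trouble. If glucose oxidase is dissolved in the monomer bath, the growing polymer has to capture it. A dilute bath can then give an excellent barrier with very little active enzyme inside, and sensitivity can fall by tens of times. Laboratories disagree about that effect, so anyone entrapping enzyme should test it against a concentrated bath.

Now look at when our students add their enzyme. It goes on after the rinse, when the film is already finished. The dip and the crosslinking determine the loading. The polymer only has to pass peroxide and reject interferents, and because it seals itself, even a few millimolar monomer normally makes a good barrier.

So let us go ahead. First, take several clean wires and record their bare currents in 1 mM ascorbate. Second, coat them in 10 mM monomer at the usual potential for the usual time. Third, rinse them and apply the enzyme exactly as before.

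Fourth, measure ascorbate again and divide each coated current by its bare current. A good film passes roughly 0.1 to 0.3%. Include some lower concentrations, since the response is not linear. Measure this directly, because the speed at which the deposition current decays does not tell you how well the film blocks.

Fifth, run the routine glucose calibration. Fit the current density to J = Jmax/(1 + KM/[glucose]), and take Jmax/KM as the approximate sensitivity. Finally, divide the ascorbate current by the glucose current at the concentrations expected in the diluted drinks.

If those figures match what the course normally gets, the technician can adopt 10 mM and use one-thirtieth as much monomer.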